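Clean checks at the beginning and end of a mouse allergy experiment might persuade you that the dye PKH26 stayed in the lung macrophages it was meant to label. In between, during allergen challenge, dendritic cells can turn positive for a while, possibly by engulfing their labelled neighbours.

A similar misreading awaits anyone who leaves a herbicide for a day with yeast making a plant oxidising enzyme. Finding none of the predicted alcohol suggests that nothing happened. Probably the alcohol formed and had time to become the acid that is found instead.

Each schedule steps over a temporary state that would change the conclusion.

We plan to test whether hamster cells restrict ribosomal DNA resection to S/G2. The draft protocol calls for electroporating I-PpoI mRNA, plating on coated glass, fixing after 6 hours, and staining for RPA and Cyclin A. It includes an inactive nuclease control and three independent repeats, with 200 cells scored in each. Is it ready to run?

Nothing is collected between delivery and the endpoint. Those hours correspond to the challenge period or the day in yeast, and the state at risk is RPA in S/G2 alone. Unlike the alcohol, it leaves no telltale product to search for afterwards. All three repeats could wrongly suggest that hamster cells lack the restriction.

In transfected human cells, resection is mostly confined to S/G2 up to 2 hours and emerges in G1 from around 4, possibly because the nuclease keeps breaks open by recutting. A different species and delivery method may alter this, so amend the protocol to find out.

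1. Add fixations at 0, 1, 2 and 4 hours, spinning unattached cells onto slides.
2. Stain for γH2AX to establish comparable early cutting.
3. Plot each stage's RPA-positive fraction of damaged cells, taking the threshold from the inactive control.
4. Test stage dependence as soon as both groups are damaged and S/G2 RPA clears background, looking first at 1 to 2 hours.
5. If the curves later meet, report prompt resection as stage dependent, and G1 resection as emerging after prolonged exposure.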